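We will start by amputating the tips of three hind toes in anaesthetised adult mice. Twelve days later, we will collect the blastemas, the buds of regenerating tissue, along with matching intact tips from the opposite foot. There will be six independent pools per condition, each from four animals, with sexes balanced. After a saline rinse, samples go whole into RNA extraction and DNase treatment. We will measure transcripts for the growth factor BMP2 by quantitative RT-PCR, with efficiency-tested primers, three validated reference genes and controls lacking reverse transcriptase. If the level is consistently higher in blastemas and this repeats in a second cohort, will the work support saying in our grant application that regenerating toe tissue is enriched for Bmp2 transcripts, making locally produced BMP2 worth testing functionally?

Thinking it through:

The claim is only that Bmp2 makes up a larger share of the RNA in regenerating tips, so what could produce that result falsely? My first thought is scarcity of material. A blastema somewhat under a millimetre across should hold tens of thousands of cells. At roughly ten picograms of RNA each, twelve tips per pool give around a microgram or more. Even if the bony intact tips yield a tenth of that, reactions needing a few nanograms are well supplied, and the validated references correct for unequal input.

Could blood or genomic DNA distort the comparison? A tenth of a microlitre of trapped blood carries under a thousand white cells, a few percent of the sample, and rinsing reduces that along with the reticulocytes. DNA offers only two templates per cell before digestion. Removing 99 percent leaves one per fifty cells, and the controls lacking reverse transcriptase would expose any meaningful remainder.

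What about chance? If the paired differences scatter by about half a cycle, six pools give a standard error near 0.2 cycles. A doubling shifts the signal by a whole cycle, about five times that. Noise is unlikely to mimic such a shift, especially again in a second cohort.

Does it matter that whole samples contain different mixtures of cells? If a Bmp2-expressing population rose from a tenth to three tenths of the RNA, the signal could triple without any cell increasing its expression. That would undermine a claim of induction within cells, but the tissue would still be enriched, which is all the application says. Whether the transcripts yield protein that affects regeneration is the question the proposed functional work would answer.

I am confident that a consistent, replicated increase would support saying that regenerating toe tissue is enriched for Bmp2 transcripts and that locally produced BMP2 is worth testing. Go ahead as planned.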